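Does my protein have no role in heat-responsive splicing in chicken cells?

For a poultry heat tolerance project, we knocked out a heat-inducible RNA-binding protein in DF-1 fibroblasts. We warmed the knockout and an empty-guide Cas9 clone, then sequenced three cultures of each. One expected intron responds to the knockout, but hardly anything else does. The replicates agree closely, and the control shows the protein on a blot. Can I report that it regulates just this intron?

Best answer: First find out how much protein the control makes compared with unedited DF-1 cells. A clone that has been through Cas9 selection can retain a band, and enough activity to function, at a small fraction of the original level. Your intron may need very little protein, while other targets are already unregulated in both clones. Replication cannot expose that, because every culture inherits the same shortage.

1. Heat the parental cells, several control clones and the knockout together. Run them on one blot with a twofold dilution series of the heated parental lysate. Include a loading marker and an induction marker such as HSP70, and read each clone's level from the series. This step matters most.

2. Pick controls close to the parent, and measure splicing in the parent as well. A weak control can reveal very sensitive targets at comparable read depth, but cannot rule out others.

3. Score each intron as spliced/(spliced + unspliced). Heat changes transcript abundance, which moves raw junction counts too.

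4. Test several established targets by RT-PCR or qPCR. Your single responder does not vouch for the negatives.

5. Put the protein back into the knockout at several doses, reaching the parental amount. If the parent splices differently from both clones, this helps distinguish dosage from unrelated clonal changes. Since clones can adapt during selection, also deplete the protein acutely in parental cells, or titrate it against a minigene.

6. Word the claim for the dose you tested. With a low or unmeasured control, say that one intron differed between these clones and that wider regulation at normal levels remains possible. If the control matches the parent, known targets respond and acute depletion agrees, you can argue for little influence on the other introns under this heat treatment.

Reduced expression in controls is known from just one cell line, with no established cause or frequency, and it has not been proved to explain a missing splicing effect. Compensation by other factors is also worth testing.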